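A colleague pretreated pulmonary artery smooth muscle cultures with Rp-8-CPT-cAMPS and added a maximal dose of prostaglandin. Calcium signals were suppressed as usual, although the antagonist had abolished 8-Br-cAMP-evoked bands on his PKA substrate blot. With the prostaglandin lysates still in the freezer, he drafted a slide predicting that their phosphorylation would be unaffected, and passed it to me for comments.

The slide should predict a partial reduction. Intact calcium suppression may reflect one small, saturated PKA pool, and that reserve cannot be assigned to a blot summing the whole cell. He should run the lysates beside basal controls and an analog dose giving comparable phosphorylation, then report inhibition as 1 − (evoked increase with antagonist)/(evoked increase without it). Weaker bands that remain above basal would agree perfectly well with his calcium data. Evidence on the size of the drop is sparse, so he needs to measure it in independent cultures.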